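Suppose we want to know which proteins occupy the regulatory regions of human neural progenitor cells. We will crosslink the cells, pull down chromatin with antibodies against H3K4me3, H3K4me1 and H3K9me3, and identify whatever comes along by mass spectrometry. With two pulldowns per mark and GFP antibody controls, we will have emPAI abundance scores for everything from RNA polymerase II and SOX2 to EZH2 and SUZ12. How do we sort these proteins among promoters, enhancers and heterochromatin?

You will want to filter out the background and let the highest score win, reading H3K4me3 as promoter, H3K4me1 as enhancer and H3K9me3 as heterochromatin. But that rule treats a win by a hair like a landslide. In mouse embryonic stem cells, it sends the Polycomb complex PRC2 to enhancers on a slight H3K4me1 lead, although ChIP-seq puts the complex at promoters. We don't know whether neural progenitors behave that way, so we check.

Mark every Polycomb subunit by name. Then divide each protein's H3K4me3 score by its H3K4me1 score, one replicate at a time. Look first at POLR2A and at a factor known to bind enhancers in these cells. If their ratios are similar, your pulldowns need attention before anything else.

Now look at PRC2, remembering that EZH2 and SUZ12 travel together and count as a single witness. If it clearly prefers H3K4me3, accept the promoter call. If it is nearly level or leans toward H3K4me1, take its location from progenitor ChIP-seq, and hold back any enhancer label until you have those data. For everything else, accept the clear winners, and write "ambiguous" beside close contests that ChIP-seq hasn't decided.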